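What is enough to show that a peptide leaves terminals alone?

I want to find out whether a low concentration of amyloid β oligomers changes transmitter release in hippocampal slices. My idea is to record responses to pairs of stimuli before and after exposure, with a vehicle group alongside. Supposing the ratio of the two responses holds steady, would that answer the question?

Best answer: No. At mouse CA3-CA1 synapses, low oligomer doses can increase release while the standard ratio stays put. The ratio is read through AMPA receptors, which can desensitize or saturate. Results also differ between labs and doses, so check the direction in your own slices by imaging the terminals.

Block receptors with 10 µM NBQX and 50 µM APV. Apply 20 µM FM1-43 from 3 minutes before until 2 minutes after 1,200 stimuli at 10 Hz, then wash for 15–20 minutes in 0.2 mM ADVASEP-7. Unload at 5 Hz, taking an image every 15 seconds. A shorter fluorescence half-life than in vehicle means more release, and a longer one means less.

For supporting evidence, repeat your recordings with 100 µM cyclothiazide, a desensitization inhibitor, in both groups. Measure its own effect before and 10 minutes after addition, and run time-matched solvent controls throughout.

Base your answer on imaging done without cyclothiazide, and call release unchanged only if the oligomer and vehicle half-lives agree closely.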